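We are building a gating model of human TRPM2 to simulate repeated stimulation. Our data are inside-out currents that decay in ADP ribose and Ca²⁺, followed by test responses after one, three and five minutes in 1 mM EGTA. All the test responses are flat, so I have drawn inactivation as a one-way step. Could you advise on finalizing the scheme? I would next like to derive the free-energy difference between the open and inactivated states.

Test that one-way arrow first, because a zero return rate cannot give a finite free-energy difference. If Ca²⁺ promotes inactivation, detailed balance requires the inactivated state to bind it more tightly. Model the return as rate ≈ k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. EGTA leaves about 1 nM, so your flat responses could reflect a tiny K even with an appreciable k₀.

Collect recovery data at low picomolar Ca²⁺, using 10 mM CDTA at pH 7.1 without Mg²⁺ or ADP ribose. Sample from ten seconds to several minutes with a few 1–2 s pulses, and fit a time constant and plateau against cumulative wash time. Expect partial recovery. Give the same patch equally long EGTA and CDTA washes, and add a Ca²⁺-dependent return path if only CDTA works.

Treat any derived energy as provisional. The human evidence is qualitative, picomolar levels are calculated, and CDTA might remove structural metals. At cellular Ca²⁺, your simulated return rate may still be negligible.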